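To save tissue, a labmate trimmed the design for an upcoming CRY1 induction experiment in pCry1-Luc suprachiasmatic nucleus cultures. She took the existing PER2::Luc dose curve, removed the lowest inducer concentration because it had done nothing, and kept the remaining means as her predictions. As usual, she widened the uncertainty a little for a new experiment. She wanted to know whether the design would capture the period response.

It could miss the start of that response altogether. Broader intervals do not repair predictions centred in the wrong place, and here the likely direction of error is known. Cultures in which CRY1's partner PER2 is fused to luciferase tend to lengthen less than those with a transcriptional reporter and unmodified PER2.

She should put the lowest concentration back and expect it to work. For induction with 1–10 mM alkyne-lysine, a reasonable starting rule is the old lengthening plus 0.7–1 h. Higher doses may then show up to about twice their former effect, and a formerly silent dose may approach an hour. A multiplier alone would fail, since twice nothing is still nothing. She should calculate replication from a reduced low-dose estimate, say 0.6 h, and keep a middle dose in case the highest damps the rhythm too severely.

The rule is tentative, and other features of the lines may explain the gap. A small side-by-side run using one batch of virus would show whether it holds in her hands.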